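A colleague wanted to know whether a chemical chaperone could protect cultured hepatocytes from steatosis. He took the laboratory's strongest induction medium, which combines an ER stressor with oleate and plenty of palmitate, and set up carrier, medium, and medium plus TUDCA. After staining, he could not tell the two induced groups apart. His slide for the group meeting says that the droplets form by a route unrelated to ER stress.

Droplets in these wells have two sources. Cells store some fat simply because fatty acids are supplied, and they store more when the stressor is added. With abundant palmitate, the first source can dominate, and his three groups cannot separate the two. Rescue can even vanish altogether at such loads, for reasons that are not fully understood. His slide therefore goes beyond his evidence.

He should leave oleate constant and titrate palmitate, starting with 0, 50, 100 and 200 µM. Each dose needs fatty acids with and without the stressor, both with and without TUDCA. The gap between stressed wells and their fatty-acid-only partners is the lipid that the stressor added. Dividing the drop caused by TUDCA by that gap gives the fraction rescued.

The deciding comparison is at the lightest load with a clear gap, probably 0 or 50 µM, though he must establish this in his own cells. Before accepting any negative result, he should also verify that TUDCA lowers CHOP and spliced XBP1 at about 4 hours.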